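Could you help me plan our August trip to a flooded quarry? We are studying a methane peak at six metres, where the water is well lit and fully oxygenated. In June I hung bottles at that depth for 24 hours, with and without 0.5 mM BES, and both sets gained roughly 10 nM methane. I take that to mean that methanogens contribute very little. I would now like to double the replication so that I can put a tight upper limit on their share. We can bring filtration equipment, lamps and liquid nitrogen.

Spend the extra effort on RNA filters, because no amount of replication will extract that limit from BES rates. In water like yours, BES can drive methane production up, sometimes many times over, without detectable methanogen activity. Your control rate minus your BES rate equals eM − S, with M the methanogenic rate, e the proportion suppressed, and S the net production BES adds. June could reflect either few methanogens or real inhibition balanced by stimulation.

Here is my plan for August.

1. Freeze filters at setup and at the final sampling, especially from unamended bottles. Assay genes and transcripts for mcrA and methanogen 16S rRNA. If they are absent at adequate detection limits, you can argue that methanogens matter little. If they are expressed and BES lowers the rate, they probably contribute, by an amount still unknown.

2. Prepare lit and darkened bottles, each with and without BES, plus the same pairing in sterile-filtered water as an abiotic check. Put another set under about 500 µmol photons per square metre per second. Comparable gains from the lamps and BES would point toward phototrophs, bearing in mind that light also slows methane oxidation.

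3. Sacrifice triplicates at, say, 0, 4, 8, 12 and 24 hours, and read oxygen each time. Use two-sided slope comparisons, with piecewise regression for any extension.

4. From the same RNA, measure phnJ for methylphosphonate cleavage, pmoA for oxidation, and the pigment reductases DPOR and COR against recA. Higher DPOR and COR with BES would flag a response outside its intended target.

5. Save initial and final samples for concentration (C) and carbon isotopes (δ). Assuming negligible oxidation, each treatment has δsource = (Cfinal × δfinal − Cinitial × δinitial)/(Cfinal − Cinitial). A value below −55‰ fits stimulated production as well as methanogenesis.

Cancellation remains an inference, and the role of phototrophs is tentative. Return on other dates, since stimulation changes even within one lake and allows no fixed adjustment. Describe June simply as showing no detectable net BES effect.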